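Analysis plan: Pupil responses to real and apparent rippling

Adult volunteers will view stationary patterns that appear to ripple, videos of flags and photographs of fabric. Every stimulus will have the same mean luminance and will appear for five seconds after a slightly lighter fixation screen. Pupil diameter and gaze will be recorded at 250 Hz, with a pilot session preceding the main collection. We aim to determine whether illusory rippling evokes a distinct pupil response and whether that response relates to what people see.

**Primary outcome.** We will subtract the mean diameter in the 200 ms before onset from each trace and average the result over 0-5 s in every condition. Keeping the beginning is our most consequential choice. Responses can become category-specific within about 350-500 ms, and illusions may cause a constriction that is already reversing at around one second. Excluding that period as light reflex would raise the illusion score and could suggest simple dilation.

**Timing.** Support for these latencies is limited, so we will identify where the pilot traces separate and fix all windows before the main collection. Any secondary score that excludes the shared response will begin there. Overlap will not be taken as proof that the reflex has ended.

**Early slope.** For each participant and category, we will fit diameter = a + b × time over 400-650 ms, adjusted if the pilot requires it. We will compare b within participants. A negative value indicates constriction even when the overall mean is close to zero.

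**Time course.** Because five seconds of averaging dilutes a transient, we will also report means for 0-2 s and 2-5 s and display the entire traces. We will state whether scoring only 1-5 s changes the conclusion. At plateaus we will examine absolute diameter, since values approaching 8 mm leave little room for dilation.

**Control images.** Each illusion will have a rearranged partner that does not appear to ripple, with similar luminance, colour and shapes. Contrast and spatial frequency will be matched as closely as possible. Partners will be scored identically.

**Perceived motion.** After recording, participants will rate the motion in every image. For each image, we will compare those who saw movement with those who did not, verify similar gaze stability and report the available trial counts.

**Interpretation.** Early differences will be described as stimulus-specific. We will propose a perceptual contribution only if the control images and ratings support it, because contrast and other physical features remain plausible causes.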